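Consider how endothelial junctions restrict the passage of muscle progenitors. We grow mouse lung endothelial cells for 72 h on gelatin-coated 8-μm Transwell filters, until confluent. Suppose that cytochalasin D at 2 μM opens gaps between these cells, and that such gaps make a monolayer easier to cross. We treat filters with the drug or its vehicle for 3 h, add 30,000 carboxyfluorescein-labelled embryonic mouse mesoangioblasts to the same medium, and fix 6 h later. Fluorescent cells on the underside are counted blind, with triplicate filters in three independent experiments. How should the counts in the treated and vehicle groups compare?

We should expect fewer cells beneath the treated filters, probably very few, even though their monolayers have more gaps. The reason is that we add the mesoangioblasts to medium that still contains cytochalasin D. The drug enters cells within minutes and caps growing actin filaments, and 2 μM is ample to disrupt protrusion and crawling. Our progenitors are exposed for the entire 6 h assay.

An opening in the endothelium helps only if a cell can move through it. Mesoangioblasts are wider than the 8-μm pores, so they must actively squeeze through and spread on the underside. In treated wells they will mostly remain rounded on top, whereas vehicle-treated cells will cross the intact monolayer at their usual rate. A low count would therefore tell us little about the junctions.

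To test the barrier, we should wash out the drug before adding the progenitors, checking with fluorescent dextran that the gaps persist, since the effect is reversible. Cell-free filters with and without drug would reveal its direct effect on mesoangioblast migration.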